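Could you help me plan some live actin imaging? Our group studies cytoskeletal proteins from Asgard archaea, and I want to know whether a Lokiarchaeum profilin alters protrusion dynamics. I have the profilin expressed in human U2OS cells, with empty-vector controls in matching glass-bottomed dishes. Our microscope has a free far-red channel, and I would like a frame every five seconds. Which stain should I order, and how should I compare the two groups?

Most people would start with a probe designed for fast actin turnover, such as FastAct_X, and you should too. That choice fails inside living Lokiarchaeum, where FastAct_X barely labels the divergent actin and the original FastAct is needed. Your filaments, however, are human actin in human cells. Only the profilin is archaeal, so eukaryotic guidance applies. Follow the supplier's mammalian protocol, use the lowest concentration that gives clear images, and stain both groups identically. Compare edge displacement per unit time on kymographs, including the usual dye-free dish to check for perturbation.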